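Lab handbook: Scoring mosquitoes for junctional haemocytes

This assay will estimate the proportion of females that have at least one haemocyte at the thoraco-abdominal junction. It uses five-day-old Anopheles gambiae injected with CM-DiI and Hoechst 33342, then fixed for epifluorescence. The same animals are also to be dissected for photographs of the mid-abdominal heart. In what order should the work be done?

The junction lies against the flight muscles, which can take up CM-DiI when torn and probably then conceal nearby haemocytes.

1. Remove only the head, legs and wings, because opening the body can make cells in this region harder to find.
2. View the junction through the dorsal cuticle at 200–400×, since overlooking a lone cell turns a positive mosquito into a negative.
3. Accept only doubly labelled cells 9–18 µm across, to exclude debris.
4. Record the score first, and then dissect for the photographs.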